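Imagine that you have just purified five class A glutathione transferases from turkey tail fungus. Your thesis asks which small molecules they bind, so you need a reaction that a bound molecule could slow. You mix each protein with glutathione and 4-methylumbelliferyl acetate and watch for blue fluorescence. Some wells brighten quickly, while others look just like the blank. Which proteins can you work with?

You can't tell yet. Despite their name, these enzymes can split this ester without glutathione, roughly once every few minutes to half an hour. Add glutathione and some race ahead while others vanish, probably because it crowds the ester's site, though that is only inferred from kinetics.

So run zero and 5 millimolar glutathione side by side, each against its own enzyme-free blank. Use 2 micromolar protein and watch for an hour. Activity in either counts, provided a mock purification stays quiet. Then leave glutathione out, add your molecules, and read binding as inhibition.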